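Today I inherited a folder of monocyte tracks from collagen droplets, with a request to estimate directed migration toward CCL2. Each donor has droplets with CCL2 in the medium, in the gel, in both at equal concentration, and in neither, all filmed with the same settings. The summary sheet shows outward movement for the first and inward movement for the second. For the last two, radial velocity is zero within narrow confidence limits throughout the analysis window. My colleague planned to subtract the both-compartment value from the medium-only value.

I would worry about this subtraction if the equally loaded control drifted outward. That could mean collagen had adsorbed attractant and left a weak gradient, so subtracting would remove real chemotaxis. Here, though, that control sits tightly at zero over the very window I am analyzing, and there is no drift to take away any signal. I will follow my colleague's plan, calculating v(medium only) − v(both) for each donor, where v is mean outward displacement per unit time, and reporting the average with its confidence interval.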